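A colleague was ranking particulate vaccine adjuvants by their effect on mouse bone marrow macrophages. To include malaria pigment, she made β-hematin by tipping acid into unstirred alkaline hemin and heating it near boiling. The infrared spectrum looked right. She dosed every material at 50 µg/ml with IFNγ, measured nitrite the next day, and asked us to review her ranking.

The hemozoin entry describes only her batch. Fast acidification, no stirring and high heat favor clumps of roughly 0.1 µm crystallites, which infrared cannot distinguish from parasite-sized crystals. In a mouse macrophage line, expect such clumps to triple IFNγ-induced nitric oxide where parasite-sized crystals double it. A gap like that could reorder her ranking, although primary cells may differ.

She should remake it, gently stirring 500 mg hemin in 100 ml degassed 0.1 M NaOH for 30 minutes, then dripping in propionic acid over 20 minutes, still stirring, to about pH 4. After 18 unstirred hours at 70°C, the solid needs bicarbonate, water and methanol washes and vacuum drying. She should accept it only if scanning electron microscopy shows uniform 0.8–1.0 µm crystals and powder diffraction peaks are sharp, then assay both batches together.

Her old batch does not necessarily exaggerate natural pigment, which carries lipids and, on limited evidence, can outperform acid-precipitated material. Any claim about malaria pigment requires testing it alongside at equal heme doses.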